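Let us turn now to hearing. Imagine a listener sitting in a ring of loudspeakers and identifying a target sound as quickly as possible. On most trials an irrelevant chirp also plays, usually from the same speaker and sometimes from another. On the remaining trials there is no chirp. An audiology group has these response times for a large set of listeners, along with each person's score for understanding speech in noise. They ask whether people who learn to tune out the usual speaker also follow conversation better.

You would probably subtract correct response times for the usual speaker from those for the rare speakers, call that S, and correlate it with the speech score, Y. But suppose the chirp costs you a hundred milliseconds and costs me twenty, and we each learn to halve our cost. You score fifty and I score ten. The score has picked up how distractible we are, and distractibility might well matter for conversation.

That is why the chirp-free trials are essential. Rare-speaker time minus chirp-free time gives capture, C. Use one half of the rare-speaker trials for S and the other for C, so their errors are separate. Then report, with intervals, both the raw correlation and the partial one: (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)]. Since a noisy C adjusts incompletely, the preferred route is a hierarchical model of the three conditions and Y, with correlated listener effects, applying that formula to every posterior draw.

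Next, ask whether S ranks listeners consistently. For S, C and Y, take thousands of random half-splits within conditions and correct the average correlation with 2r/(1+r). Now plot odd against even trials, and one visit against another if you can. You may see a shapeless cloud with a few distant points creating the whole trend. Flag those using the minimum covariance determinant, with a preset squared distance cutoff such as 13.8. Give the reliabilities and correlations with and without those listeners, who may truly be unusual.

You may speak of learning only when the association passes both checks. If it vanishes on adjustment, learning and distractibility remain entangled. And because the expected correlation cannot exceed the square root of the product of the two reliabilities, finding nothing with an unreliable score settles nothing. Most of what we know here comes from vision, so measure these quantities in your own listeners.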